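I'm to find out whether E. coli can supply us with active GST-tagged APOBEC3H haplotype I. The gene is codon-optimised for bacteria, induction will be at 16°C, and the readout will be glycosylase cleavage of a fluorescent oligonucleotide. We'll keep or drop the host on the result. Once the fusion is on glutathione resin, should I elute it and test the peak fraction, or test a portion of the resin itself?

Rare codons are the standard worry with a human gene in bacteria, but the optimised gene deals with those.

My real difficulty is that I'm judging the first stage of a process by what comes out of the last. Damage done anywhere in between gets charged to the source, since an endpoint can't say when the function went missing. The fewer stages in between, the fairer the judgement.

The source here is the bacterium, and the stage I can skip is elution. When made in insect cells, this same fusion is reported to work on beads and can show nothing once eluted. With no known cause, I can't say whether bacterial protein will follow suit. If it does, I'd abandon a cheap host that had been making active enzyme all along.

The decision should therefore rest on freshly washed resin. I'll capture and assay on the same day, since the insect cell version declines at 4°C even while bound. I'll start with 18 µL of 50% slurry and 2 µL of 1 µM oligonucleotide, suspended for two hours at 37°C. E56A catalytic mutant beads should give no product, and a uracil-containing oligonucleotide incubated with beads will check recovery and cleavage. To settle my suspicion, I'll also elute some of that batch and test an equal amount of protein. If the eluate is blank and the beads give product, I'll report that the host makes active enzyme and that we should keep assaying it bound.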